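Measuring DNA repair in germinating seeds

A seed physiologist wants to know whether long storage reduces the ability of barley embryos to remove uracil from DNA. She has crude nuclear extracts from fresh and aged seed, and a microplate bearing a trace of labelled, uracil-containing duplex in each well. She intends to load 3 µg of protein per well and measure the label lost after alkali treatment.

Such reactions need nonspecific competitor DNA from the outset. Without it, apparent activity is weak and tends to decline beyond about 0.5 µg of extract, probably because DNA-binding proteins cover the scarce substrate. Even healthy seed could appear deficient. Add herring sperm DNA to all samples and standards, beginning at 1 µg/ml. Because these figures may not transfer to barley, titrate at the largest protein load and keep the lowest concentration giving maximal cleavage with unchanged purified standards. Compare seed lots only where a dilution series shows activity proportional to protein.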